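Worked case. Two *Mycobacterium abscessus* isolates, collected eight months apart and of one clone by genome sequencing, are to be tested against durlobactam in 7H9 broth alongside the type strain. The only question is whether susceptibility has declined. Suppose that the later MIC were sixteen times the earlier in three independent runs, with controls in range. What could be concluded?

Reinfection with an unrelated strain is the obvious worry, but the sequencing answers it.

The comparison does rest on one growth format, and a format can conceal a difference between strains. With durlobactam, for unknown reasons, PonA1 loss can raise the agar MIC more than sixteenfold while broth barely registers it. That leads to a wrong verdict when a flat broth result is taken to mean no change.

Here the broth result would be far from flat. It might still understate the shift, but a larger shift gives the same answer to a yes-or-no question. Four doubling dilutions, reproduced independently, lie well beyond ordinary twofold variation. Conclude that susceptibility has declined, and report the broth MICs with their method. No agar test is needed.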